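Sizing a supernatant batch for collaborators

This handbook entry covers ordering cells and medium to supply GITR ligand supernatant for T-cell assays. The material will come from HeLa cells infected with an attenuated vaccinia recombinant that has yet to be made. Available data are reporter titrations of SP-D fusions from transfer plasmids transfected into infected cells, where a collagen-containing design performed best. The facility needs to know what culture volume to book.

1. Keep the booking provisional. Collagen-containing fusions can lead a plasmid screen yet express poorly from the genome, making both the volume and the chosen construct wrong. Evidence is confined to one partner in Copenhagen vaccinia and provides no conversion factor.
2. Make the best collagen-free virus together with the leader, because collagen designs may all disappoint. Retain the N-terminal peptide and coiled coil, and try a flexible linker before the ligand.
3. Run pilot infections with sequenced, titred stocks, matching multiplicity and harvest time to production, so that yields are representative.
4. Titrate the harvests beside retained screening samples to reveal any reversal. Define units per millilitre as the dilution factor producing a set, unsaturated response.
5. Blot reduced samples for a shared epitope to distinguish scarce protein from poorly functioning protein.
6. Select the recombinant with consistently greatest activity and replication matching the empty vector, since this output determines supply.
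7. Calculate millilitres to book as total units required divided by that recombinant's units per millilitre. Add a margin for pilot variability and processing losses.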